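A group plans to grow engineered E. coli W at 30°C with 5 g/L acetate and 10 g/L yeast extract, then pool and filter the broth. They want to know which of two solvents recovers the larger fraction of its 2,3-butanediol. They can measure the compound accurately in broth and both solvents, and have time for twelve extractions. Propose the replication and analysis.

Model answer. Two ingredients can feed the same product, so output may owe little to the nominal substrate. Indeed, with this much yeast extract, nearly as much diol can form without acetate. A project seeking acetate conversion would need a different medium, starting with aspartate and vitamins.

That difficulty arises only when product is attributed to a source. Here the quantity wanted is the fraction recovered from a shared broth, and butanediol partitions identically wherever its carbon originated.

Grow the cultures as planned. Measure the pool's starting concentration, assign six equal aliquots to each solvent, and extract in random order. Divide mass recovered by starting mass, and report the difference between solvent means with a confidence interval.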